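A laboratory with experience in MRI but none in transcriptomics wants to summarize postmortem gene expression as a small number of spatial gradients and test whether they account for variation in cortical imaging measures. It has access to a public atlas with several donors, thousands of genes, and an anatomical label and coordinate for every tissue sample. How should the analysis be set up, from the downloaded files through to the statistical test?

The laboratory should derive about three gradients without reference to the imaging data, then test them against the imaging maps with a spatial null model. Assuming this is the Allen Human Brain Atlas, the Python package abagen handles most of the preparation.

1. Choose one parcellation for both data types, with about 100 to 200 parcels per hemisphere. Use the left side, since only two of the six donors were sampled bilaterally.
2. Load the normalized microarray files with updated probe annotations and corrected MNI coordinates. Drop probes that exceed background in fewer than half the samples, and keep the probe per gene that is most consistent across donors.
3. Assign samples to parcels with a 2 mm tolerance, and normalize each gene within each donor. The default scaled robust sigmoid works well.
4. Average within donors and then across them. Keep parcels represented in at least three donors and roughly the most reproducible half of the genes.
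5. Run PCA on the cortical parcel by gene matrix. If the aim is specifically axes that track physical position, use partial least squares (PLS) on individual samples with their standardized coordinates (|x|, y, z) as the response. For PLS, keep subcortex, brainstem and cerebellum, normalize all structures together within each donor, and select cortex only when averaging the scores by parcel. Cortex is comparatively uniform, so contrasts between structures help define the axes and can give gradients that better explain cortical maps such as T1w/T2w. The gain is not assured and may not extend to PCA, so run cortex-only PLS as a control.
6. Repeat with each donor left out and retain the components that recur, allowing for sign flips and changes in order.
7. Regress each imaging measure on the gradients. Compare R² with values from 10,000 spin rotations of the imaging map, or BrainSMASH surrogates if many parcels are missing, and correct across measures. Ordinary p-values are too liberal because neighboring parcels are correlated.

A useful first check is that the leading cortical principal component runs from sensorimotor to association cortex and correlates strongly with T1w/T2w. Also fit a model using coordinates alone, which shows whether expression explains anything beyond position. Record the abagen version and options, since preprocessing choices noticeably affect results.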